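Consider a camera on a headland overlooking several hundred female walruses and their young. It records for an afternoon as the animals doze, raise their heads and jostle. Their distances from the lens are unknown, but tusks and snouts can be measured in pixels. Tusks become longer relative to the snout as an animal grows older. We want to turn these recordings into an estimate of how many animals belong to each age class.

Compare many frames of each walrus and measure the one whose tusk is most nearly perpendicular to the viewing axis. The reason follows from projection.

At magnification m, a tusk of length L, tilted by θ out of the image plane, spans mL cos θ. A squarely presented snout dimension S spans mS. The observed ratio is therefore

r = (L/S) cos θ = R cos θ.

Distance cancels, but tilt remains. Because cos θ cannot exceed one, tilting either way lowers r, and averaging over more animals preserves the bias. Searching frames reduces θ itself. Small tilts are hard to see without adjacent views, so always search, ideally 40 seconds each way from the selection frame.

Now convert r to age. For females of 2, 3, 4–5, 6–9, 10–15 and over 15 years, classes begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27 when S is frontal snout width. When S is side-view depth, they begin at 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Body size identifies calves and yearlings.

An animal falls below boundary b whenever cos θ < b/R. Thus a frontal ratio of 1.00, tilted 30 degrees, reads 0.87 and drops from 10–15 to 6–9. Grouping into 0–2, 3–5 and 6+ absorbs that error by removing boundaries, which is why single stills call for broad classes. Yet 0.72 at the same angle reads 0.62 and leaves the adult group. Reports from stills must therefore acknowledge a likely excess of 3–5-year-olds, which can mimic recruitment.

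Herd proportions also require representative counts. Choose animals randomly across the whole haulout, since dependent young cluster near water. The youngest are also hardest to measure, so give unmeasurable animals a broad visual class where possible.

Geometry predicts the error's direction, but its frequency is poorly known. For a subsample, calculate d as best-frame class minus first-acceptable-frame class. Per initial class, report the fraction with nonzero d and mean d with a bootstrap interval, pooling unstable classes. This tests sensitivity to the view without verifying true age, since R itself overlaps considerably between ages 4–5 and 6–9.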